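A marker is called specific after a finite survey, and elsewhere it may select populations that the survey never included.

The antigen O4 ordinarily identifies the lineage that makes myelin in the brain. When rat fat stromal cells are reprogrammed, however, the factor Sox10 alone switches it on in incompletely converted cells, so that counting O4 exaggerates success.

Similarly, mouse work teaches that B cells lack CD4. In rat spleen, most B cells of the marginal zone carry it. A count of CD4-positive lymphocytes therefore overstates T cells, and removing them would be expected to remove these B cells too.

**Worked case**

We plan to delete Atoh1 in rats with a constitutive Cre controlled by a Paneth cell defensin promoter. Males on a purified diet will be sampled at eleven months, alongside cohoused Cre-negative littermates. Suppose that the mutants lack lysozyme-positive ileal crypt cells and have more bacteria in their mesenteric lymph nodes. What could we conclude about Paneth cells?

Like O4 and CD4, the promoter is being trusted to define a population in a new setting. Lysozyme shows that the intended cells are gone, but goblet and enteroendocrine cells also need Atoh1. If they are missing too, a failure of mucus could be mistaken for a failure of Paneth cell defence.

In mice, limited evidence indicates that deleting Atoh1 with Defa4-Cre progresses with age from Paneth loss to broad small intestinal secretory loss, leaving the colon intact. For rats this is only a suspicion, but it calls for validation at eleven months. Count MUC2-positive and chromogranin A-positive cells per crypt-villus unit against littermates, staining colon alongside. Normal counts would support a Paneth cell interpretation. Depleted counts would justify attributing the result only to secretory cell loss in the affected region.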